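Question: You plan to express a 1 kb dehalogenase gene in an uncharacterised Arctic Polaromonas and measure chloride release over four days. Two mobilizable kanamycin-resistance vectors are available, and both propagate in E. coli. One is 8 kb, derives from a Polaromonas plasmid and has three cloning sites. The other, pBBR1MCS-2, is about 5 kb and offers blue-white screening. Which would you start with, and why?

Model answer: The vectors differ in whether their replication systems come from the intended host's relatives. Plasmids depend on host proteins for copying, so even a widely useful one can enter an unfamiliar cell and never be inherited.

Here pBBR1MCS-2 offers easier cloning, but if the isolate cannot maintain it, the lack of colonies could be misread as failed transfer or a harmful insert. Psychrobacter gives grounds for caution. The vector fails in some strains, probably at replication, because adding a native replication module can make it usable. Laboratories' results are inconsistent, however, and it works in at least one strain, so failure in Polaromonas is merely a possibility to test.

I would start with the Polaromonas-derived shuttle and mate it, empty, into the actual isolate, with pBBR1MCS-2 in parallel. I would compare transconjugants per recipient, recover intact plasmid, and measure the resistant fraction after four unselected days, all before inserting the gene.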